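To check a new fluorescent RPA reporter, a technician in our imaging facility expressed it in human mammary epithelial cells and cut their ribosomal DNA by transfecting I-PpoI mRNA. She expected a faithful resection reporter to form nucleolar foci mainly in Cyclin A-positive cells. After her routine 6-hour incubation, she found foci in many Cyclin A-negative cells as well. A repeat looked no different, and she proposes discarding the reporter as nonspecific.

Fixing once, when foci are bright, is the customary test, but by 6 hours even a faithful reporter can light up G1 cells. The strong S/G2 preference belongs to roughly the first 2 hours. G1 resection follows from about 4 hours, conceivably because the enzyme keeps reopening repaired sites. Repeating the same incubation simply repeats the ambiguity.

My recommendation is to keep the reporter and test it earlier. She should collect cells at 0, 1, 2, 4 and 6 hours and use inactive I-PpoI to define background. For each Cyclin A class, she should plot the proportion of γH2AX-positive cells with reporter foci inside or beside nucleoli. Stage preference should be judged as soon as both classes are similarly damaged and S/G2 foci are detectable. The expected timings come from few cell lines, so her own curves take priority.

She can assess the late G1 foci separately by checking that MRE11 inhibition reduces them and that phosphorylated RPA2 Ser4/Ser8 accompanies them. If so, the reporter is probably detecting real resection there too.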